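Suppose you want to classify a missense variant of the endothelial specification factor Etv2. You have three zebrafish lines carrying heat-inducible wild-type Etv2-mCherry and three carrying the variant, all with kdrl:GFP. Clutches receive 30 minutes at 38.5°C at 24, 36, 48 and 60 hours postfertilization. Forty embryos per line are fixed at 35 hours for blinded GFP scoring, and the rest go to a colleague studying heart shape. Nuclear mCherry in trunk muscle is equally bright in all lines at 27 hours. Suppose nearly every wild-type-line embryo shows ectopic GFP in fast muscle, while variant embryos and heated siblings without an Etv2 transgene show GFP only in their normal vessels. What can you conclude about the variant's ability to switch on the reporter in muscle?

The embryos you scored were fixed at 35 hours, so they received only the 24-hour heat shock and had about eleven hours to respond. The later pulses affect your colleague's fish and have no bearing on this comparison. In that interval, wild-type Etv2 switched on the reporter in nearly every embryo and the variant did not, which points to a loss of activity.

For that reading to be wrong, a working variant would most likely have had too little opportunity to act. Poor induction or exclusion from the nucleus could do that, but nuclear mCherry was equally bright in the relevant tissue at 27 hours. The variant might disappear faster afterward, or be misfolded beside a normally glowing tag. Either would explain why it fails, however, without undoing the observation that it does.

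An unlucky insertion site is hard to credit across three lines with matched expression. Normal vascular GFP shows that the reporter works in the variant fish, and the heated siblings show that heat alone does not produce the muscle signal. Both proteins carry the same tag, and blinded scoring of 120 embryos per construct leaves little room for chance or wishful reading.

A weak variant might produce GFP later or after a larger dose. That limits how far you can extend the result, but the wild type's nearly uniform response shows that one pulse and eleven hours are ample for normal activity.

I would conclude, with high confidence, that the variant is strongly impaired in switching on kdrl:GFP in fast muscle, with no detectable activity by 35 hours after a single pulse, despite reaching the nucleus. You need no further control for that statement. It does not establish that the variant is completely inactive, or that it fails equally in normal endothelial precursors.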